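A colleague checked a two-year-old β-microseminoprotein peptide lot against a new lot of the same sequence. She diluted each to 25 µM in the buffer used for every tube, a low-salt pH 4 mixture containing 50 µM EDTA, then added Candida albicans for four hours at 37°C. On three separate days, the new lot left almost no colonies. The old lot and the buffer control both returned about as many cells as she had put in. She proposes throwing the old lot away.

Discard the old lot as she proposes. Her comparison with buffer answers the question.

A stored lot of this peptide can be wrongly condemned when it is assayed without a chelator. Trace calcium probably stays bound to it and suppresses killing, even under acidic conditions. Her buffer, however, already supplies two molecules of EDTA for each molecule of peptide, and the two were mixed before the yeast went in. That is the excess one would try before giving up on a lot, so hidden calcium inhibition does not explain this failure.

The controls also hold. The buffer tubes returned the inoculum, which shows that the EDTA was not killing the cells. The new lot shows that this sequence works at the chosen dose and incubation time, and repetition on separate days makes a pipetting slip unlikely.

She should record percent killing as 100 × (1 − peptide colonies / buffer colonies), mark the lot as failed, and switch to the new one. Degradation is plausible, although colony counts cannot establish the cause.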